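Calibrations remember where they were made, and pull predictions back toward that place. My first example from this week's reading is cortical recording. Slow waves reverse sign deeper in anaesthetised juvenile rats than in adults, because middle-layer currents are immature. An adult map therefore predicts too shallow a reversal.

My second is strand displacement. Speeds learned from pure DNA run roughly ten times too high, or more, when the target contains the DNA mimic PNA. Probably its tight pairs resist breaking, while warmth loosens the incoming strand's first grip. Neither rule announces what it assumes.

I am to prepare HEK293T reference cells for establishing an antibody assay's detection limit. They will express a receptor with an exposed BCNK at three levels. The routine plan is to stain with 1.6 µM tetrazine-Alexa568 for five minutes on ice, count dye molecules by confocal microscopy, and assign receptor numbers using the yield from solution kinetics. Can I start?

My adult map is the solution rate, and my juvenile cortex is the living membrane. The mechanisms needn't match for the borrowing to be risky. If the yield is overstated, every standard will hold more receptors than I claim, and the antibody will seem more sensitive than it is.

The specific behavior is something I couldn't have deduced. Labeling can come in a one- to two-minute burst, then slow over tenfold, giving about 20% where the equation says 50–100%. Since labs report different outcomes, I'll check before assigning values.

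Waiting longer may serve for PNA, but here time and warmth add little, and raising the dye can damage cells. I'll add cytoplasmic eGFP and measure both brightnesses by correlation spectroscopy, after reacting the dye with 500-fold excess BCNK for 30 minutes. Then I'll count both fluorophores in 15–40 membranes, divide eGFP by 0.8, and use the measured labeled fraction to value the standards.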